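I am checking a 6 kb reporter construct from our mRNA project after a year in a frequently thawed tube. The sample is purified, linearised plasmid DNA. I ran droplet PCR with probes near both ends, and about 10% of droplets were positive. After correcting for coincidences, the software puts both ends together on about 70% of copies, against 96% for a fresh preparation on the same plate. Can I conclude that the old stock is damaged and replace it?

Dismissing that 70% as a copying artefact would leave you using damaged stock. That worry belongs to RNA, where incomplete reverse transcription can make whole molecules look fragmented in either one-step or two-step RT-ddPCR. Your sample is DNA and was never reverse transcribed, so the ordinary reading stands.

Your loading is low, chance sharing has been corrected, and the fresh preparation shows that both assays detect the same molecule reliably. Under about 6% partial patterns is a good result for full-length DNA.

Report the software's linked fraction beside the control value, replace the old stock, and freeze the replacement in single-use aliquots. You need no additional controls for this decision.

The choice of workflow will matter if you later measure transcripts. Poisson-corrected one-step can nearly match electrophoresis for two regions of purified synthetic RNA, even around 9 kb, where hexamer or oligo(dT) cDNA may fail. Overlapping cellular transcripts below about 3 kb suit bulk SuperScript IV synthesis from one gene-specific 3′ primer. Because labs differ inexplicably, check either on RNA of known integrity.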